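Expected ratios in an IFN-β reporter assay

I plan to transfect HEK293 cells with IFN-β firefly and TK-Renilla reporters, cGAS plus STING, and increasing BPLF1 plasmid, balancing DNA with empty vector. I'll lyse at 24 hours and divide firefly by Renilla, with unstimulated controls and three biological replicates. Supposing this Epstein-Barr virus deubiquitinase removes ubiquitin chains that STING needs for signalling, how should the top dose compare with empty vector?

The signal begins when cGAS binds transfected DNA and makes cGAMP. This activates STING, which recruits TBK1 to phosphorylate IRF3 and drive firefly transcription. Balancing the DNA keeps the supply of cGAS ligand similar across doses. Removing ubiquitin chains that STING needs interrupts this route upstream of the promoter, so less firefly accumulates by 24 hours.

Some signal could escape inhibition. cGAMP can pass through gap junctions into neighbours lacking BPLF1, and some firefly may be made before BPLF1 builds up. However, co-transfected plasmids largely enter the same cells, so those neighbours mostly lack the reporter too, and cGAS and STING also need time to accumulate. These routes should leave a residual signal without hiding the suppression.

Both luciferases then remain inside the cells until lysis, and material lost with detached cells largely cancels in the ratio. The remaining concern is that BPLF1 could alter Renilla expression itself. To conceal a severalfold fall in firefly, it would have to lower Renilla selectively by a similar factor. Nothing here suggests so large an effect, and the raw Renilla counts would reveal it.

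The top dose should therefore give a clearly lower firefly/Renilla ratio than stimulated empty-vector wells, with a dose-dependent decline towards the unstimulated baseline, probably without reaching it. The exact size depends on expression. The plan is suitable as written, although attributing the fall specifically to deubiquitinase activity would take a catalytically inactive BPLF1 comparison.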